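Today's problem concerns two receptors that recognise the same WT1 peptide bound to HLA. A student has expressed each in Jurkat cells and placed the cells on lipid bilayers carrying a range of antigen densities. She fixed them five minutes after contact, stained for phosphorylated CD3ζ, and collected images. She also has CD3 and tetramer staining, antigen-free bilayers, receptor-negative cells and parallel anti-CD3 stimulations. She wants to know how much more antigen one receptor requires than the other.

Most of you would start by drawing two dose-response curves and measuring the horizontal distance between them. Here, that is the right thing to do.

When would it mislead you? Suppose she had measured CD69 after an overnight coculture. That marker piles up until it nears a plateau, which allows a poor receptor to make up lost ground. A difference of about an order of magnitude can disappear from view, and we would ask her to repeat the experiment at around 4 hours. But she measured phosphorylation at five minutes. She has captured one of the first events in signalling, with no hours of marker accumulation to blur it. We can proceed with her data.

First, confirm that the lines carry similar amounts of CD3 and bind similar amounts of tetramer relative to CD3. Otherwise, you might simply be measuring expression or binding.

Second, inspect the controls. Antigen-free bilayers and receptor-negative cells should give little signal. Anti-CD3 should stimulate the two lines equally, which tells you that their general signalling capacity is comparable.

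Third, outline the cells and measure their phosphorylation signal, applying identical analysis settings throughout. Subtract each line's antigen-free baseline, and summarise each replicate separately.

Fourth, plot that signal against the logarithm of antigen density and fit a curve for each receptor.

Fifth, select a signal level that both curves cross while rising. Read off the density each receptor needs, and divide the larger by the smaller. If the weaker receptor never reaches a useful level within the tested range, give a lower bound instead of extrapolating.

Finally, report the ratio with its uncertainty, and label it as sensitivity for CD3ζ phosphorylation at five minutes, since other readouts may give a different ratio. Her existing images are suitable for answering her question.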